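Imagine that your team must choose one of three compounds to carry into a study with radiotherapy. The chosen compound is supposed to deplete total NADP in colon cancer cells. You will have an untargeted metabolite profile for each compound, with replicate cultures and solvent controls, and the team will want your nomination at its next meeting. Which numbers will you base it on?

Base it on a second measurement, because a real depleter could look like a booster in those profiles. Untargeted metabolomics can flip the NADP direction despite controls. We know this from only one cancer cell case, and we do not know why, so check your own compounds.

Treat fresh cultures, since old extracts keep their history. Quench rapidly, extract cold, and quantify both NADP+ and NADPH by targeted LC-MS against calibration curves. Compare the assays per cell. Nominate from the targeted results and disclose any disagreement. Where unequal recovery could explain a conflicting targeted result, leave that compound's direction unclaimed.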